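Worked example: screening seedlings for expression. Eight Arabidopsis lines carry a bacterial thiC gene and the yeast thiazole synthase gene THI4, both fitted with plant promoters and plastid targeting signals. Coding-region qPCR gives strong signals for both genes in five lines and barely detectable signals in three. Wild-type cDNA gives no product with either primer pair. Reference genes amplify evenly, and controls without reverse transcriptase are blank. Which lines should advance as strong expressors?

Keeping the three weak lines on the theory that their expression is hidden would waste effort. Such masking occurs when primers detect both added and native THIC or THI1, so that falling native RNA offsets the transgene's contribution. Here the genes are foreign and wild type yields no product, so the signals already belong to the transgenes alone.

Normalize to the reference genes, calibrate to a weak but confirmed expressor, and rank as usual. Advance the five strong lines to vitamin analysis. No additional primers are needed.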